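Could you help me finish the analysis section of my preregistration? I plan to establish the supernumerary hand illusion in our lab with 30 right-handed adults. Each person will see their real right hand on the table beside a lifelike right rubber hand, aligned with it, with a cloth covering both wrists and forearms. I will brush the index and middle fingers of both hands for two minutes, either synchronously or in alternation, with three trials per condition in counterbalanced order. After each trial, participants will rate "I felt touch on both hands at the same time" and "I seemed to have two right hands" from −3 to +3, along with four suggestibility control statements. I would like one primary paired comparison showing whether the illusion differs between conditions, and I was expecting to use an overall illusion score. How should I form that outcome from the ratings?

An overall score works if the things being averaged should respond to your manipulation in the same direction. One statement concerns duplicated touch and the other concerns owning an extra hand, so it is worth asking whether your control could remove one and spare the other.

I would worry about that with a wrong-sided rubber hand brushed in synchrony. Its shape would argue against ownership, while the matching strokes might still produce touch on both hands. Here, though, the rubber hand is always a lifelike, aligned right hand, and only timing changes. Alternating strokes break the correspondence between seen and felt touch that gives rise to both experiences, so both ratings should drop.

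Go ahead with the overall score. For each participant, average the six illusion ratings in each condition, two statements from each of three trials. Preregister a two-sided paired t test on those means, predicting higher scores with synchronous brushing, and give the difference and its confidence interval. Summarize the four control statements separately so readers can judge suggestibility.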